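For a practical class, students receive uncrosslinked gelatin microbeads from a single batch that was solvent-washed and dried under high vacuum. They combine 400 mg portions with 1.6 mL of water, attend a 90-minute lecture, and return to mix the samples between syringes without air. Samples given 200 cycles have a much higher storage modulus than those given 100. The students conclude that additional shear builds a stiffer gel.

When could drying history complicate this conclusion?

It matters when high-vacuum-dried beads are mixed immediately. They wet slowly, so longer mixing supplies extra hydration time along with extra shear.

Does that apply to this class?

It does not, because the beads sat in water throughout the lecture. That exceeds the hour needed to remove the effect of slow wetting.

How should the students proceed?

They should plot modulus against cycle count and keep their conclusion. Further shear bonds more of the hydrated surfaces, and the preparation needs no change.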